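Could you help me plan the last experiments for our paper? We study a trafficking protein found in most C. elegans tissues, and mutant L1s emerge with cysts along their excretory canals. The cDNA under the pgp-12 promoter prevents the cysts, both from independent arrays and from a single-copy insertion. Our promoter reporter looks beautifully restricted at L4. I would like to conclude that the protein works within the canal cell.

Image your exact pgp-12 fragment in whole embryos, ideally at single copy, from before the excretory cell is born until hatching. Your cysts arise in the embryo, when pgp-12 and glt-3 reporters are also expressed in other tissues. L4 images cannot address this, and all your lines share the promoter. The evidence is qualitative, with no false rescue demonstrated, so your insertion could prove clean.

If other cells glow, repeat the rescue with the 785 bp upstream of the T28H11.8 start codon. Its expression has been detected only in the excretory cell, from threefold onward. It may miss lumen initiation, so failure would be inconclusive.

For necessity, add ZF1 to the endogenous protein and express ZIF-1 from that fragment. Native ZIF-1 clears tagged proteins from early somatic cells, so use zif-1(gk117) if yours is required then. Check hatching and canals in tag-only and driver-only animals, confirm that neighbors retain the protein, and test the tag over a null for incomplete depletion.

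Meanwhile, write "consistent with action in the excretory cell, although other embryonic tissues may contribute."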